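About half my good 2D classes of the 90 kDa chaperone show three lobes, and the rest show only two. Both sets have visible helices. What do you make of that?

My first guess is that you're seeing different views of the same particle, with two lobes overlapping in projection. Helices in both sets tell you that both are real, well-aligned protein. The other main possibilities are a mobile third lobe that averages away, or a population that has lost a domain or partner.

Compare the classes at the same scale. Overlap should make one of the two lobes brighter or change their spacing. If the same two lobes appear with identical internal detail in both sets, the third is probably mobile or absent. A faint smear favours mobility, so check with a wider circular mask.

The best test is to pool the particles and run ab initio with one class and then three, followed by heterogeneous refinement. If projections of one three-lobed map match both sets of averages, it's just orientation, and you should refine everything together. Avoid splitting by 2D appearance first, as you could strip out views you need.

If a two-lobed map persists with good angular coverage, run a gel. Clipped protein calls for protease inhibitors and a faster prep, while a lost partner may need adding in excess. If everything is intact, refine on the stable lobes and use 3D variability or focused classification to find the third. In unsupported ice, that lobe could also be unfolding at the air-water interface. If 3D sorting leaves it weak, try removing the clearly partial classes, repeating 2D with more classes and refining only the complete ones, checking their angular coverage. For new grids, a nucleotide, ligand, mild crosslinking or graphene oxide may steady it.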